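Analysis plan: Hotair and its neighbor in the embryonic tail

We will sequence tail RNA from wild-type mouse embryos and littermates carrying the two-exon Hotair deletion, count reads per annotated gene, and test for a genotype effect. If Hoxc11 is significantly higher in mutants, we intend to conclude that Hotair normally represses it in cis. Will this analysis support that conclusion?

Gene counts pool reads overlapping a gene, wherever their transcripts began. With this deletion, a normally short RNA runs on to Hoxc11 despite the gene's divergent orientation, so counts cannot establish repression.

We will therefore match stage, dissection and linked background, plot unique reads by strand through both flanking genes, and compare genotypes between each breakpoint and its neighbor. Strand-specific RT-PCR will test continuity. A mutant-only RNA reaching Hoxc11 will count as one possible cause of its gain. We will attribute the gain to the allele and leave Hotair's function undecided.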